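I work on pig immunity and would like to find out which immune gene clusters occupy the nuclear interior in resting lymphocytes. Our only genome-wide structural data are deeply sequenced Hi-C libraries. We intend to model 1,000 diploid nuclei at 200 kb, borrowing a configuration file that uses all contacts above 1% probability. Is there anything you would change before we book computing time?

I would extend the interchromosomal restraints to about 0.002 and leave the intrachromosomal setting alone. Each added contact will appear in only a handful of nuclei, yet in aggregate they arrange the chromosomes. Stopping at 1%, or even 0.8%, can therefore misplace your clusters. Introduce them in descending order of probability, letting each round converge. The figure derives from fibroblast simulations, so check it for pig. Simulate a map from one model population, reconstruct it in triplicate at several cutoffs and confirm which recovers the original radial profiles.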